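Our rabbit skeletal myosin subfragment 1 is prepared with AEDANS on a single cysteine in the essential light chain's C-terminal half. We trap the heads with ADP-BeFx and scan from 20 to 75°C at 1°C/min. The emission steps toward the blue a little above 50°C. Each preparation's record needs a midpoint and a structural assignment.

Most newcomers first assign this step to dye burial in denatured heads. However, light-chain release can produce the same shift.

1. Scan free and bound labelled chain before heating, because the assignment depends chiefly on their difference. Free chain may be about 5 nm bluer, but that expectation rests on few spectra.
2. Excite at 365 nm, normalize I450/I535 and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] to obtain midpoint T0.5 and width d.
3. Ramp free chain separately to test whether the step requires heavy chain.
4. Try a distant labelling site, since wholesale release should affect both positions.
5. Add an equal mass of αB-crystallin to delay aggregation. A release step should not move.
6. Centrifuge cooled aliquots for 20 minutes at 140,000 g and check supernatants on gels. Expect only about half the light chain, since aggregates may retain some.
7. Locate domain melting by calorimetry and tryptophan I320/I365 at 1°C/min, omitting the tryptophan-containing crystallin. The motor should melt several degrees later.

If everything agrees, record probable release accompanying regulatory-domain unfolding, with their order unresolved.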